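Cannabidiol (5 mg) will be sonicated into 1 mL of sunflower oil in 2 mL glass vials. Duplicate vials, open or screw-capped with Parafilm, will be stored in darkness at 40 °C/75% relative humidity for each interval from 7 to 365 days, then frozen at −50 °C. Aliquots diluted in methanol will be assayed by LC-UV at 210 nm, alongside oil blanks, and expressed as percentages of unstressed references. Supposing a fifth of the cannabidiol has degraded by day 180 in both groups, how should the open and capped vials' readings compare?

The two groups could read differently at equal degradation only if leaving a vial open changed the amount of oil or the way it behaves in the assay. Evaporation is the first thing I would consider, since losing oil would concentrate the remaining cannabidiol. However, you would need to lose about 6% of the oil to turn an 80% reading into 85%, and a fifth to hide the degradation entirely. Sunflower triglycerides have negligible vapour pressure at 40 °C. Oxidation releases some volatile fragments but also adds oxygen, and the oil takes up little water, so I would roughly estimate a net mass change of a few percent at most, quite possibly a gain.

Oxidation could also affect the measurement itself. The open oil will probably be more rancid and viscous by day 180, and some of its products will absorb at 210 nm. To shift the result by five percentage points, though, they would have to coelute with cannabidiol and give a signal equivalent to 0.25 mg/mL in the oil. Cannabidiol absorbs strongly, and reversed-phase LC should separate it from most oxidised lipid. Your oil blanks will reveal any overlap, provided they are aged open and capped alongside the samples.

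I would therefore expect both groups to read about 80% of the unstressed references, equivalent to roughly 4 mg/mL in the oil, and to agree within ordinary sampling and assay scatter. The open vials need no evaporation correction.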